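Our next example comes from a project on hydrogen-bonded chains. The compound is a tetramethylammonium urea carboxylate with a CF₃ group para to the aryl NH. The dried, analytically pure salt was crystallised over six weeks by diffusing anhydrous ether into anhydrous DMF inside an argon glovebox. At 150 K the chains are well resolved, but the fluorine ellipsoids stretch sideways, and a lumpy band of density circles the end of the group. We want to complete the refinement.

Six weeks might make you pause. When salts of this family stand that long in aqueous solvent, the CF₃ can hydrolyse to a carboxylic acid, and a disorder model can cover up the change. But hydrolysis needs water. This was a dried salt in anhydrous solvents under argon, and a circular band is just what a rotating CF₃ produces. We can treat it as ordinary disorder.

First, look along the bond from the ring to the CF₃ carbon. Choose the three strongest positions that make a sensible tripod, and call them the major orientation. Refine, then pick a second tripod from the remaining peaks. It will often be turned by roughly 60 degrees.

Second, place the two tripods in different parts, so that the program does not bond them to each other. Give one an occupancy of x and the other one minus x. However the group turns, it still has three fluorines in total.

Third, support the geometry. Restrain all six carbon–fluorine bonds to be alike, expecting about 1.33 ångströms. Do the same for the fluorine–fluorine separations within each tripod, which should keep the angles close to 106 degrees.

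Fourth, let x settle with isotropic fluorines. Only then allow ellipsoids, using rigid-bond and similarity restraints, because overlapping partial atoms have strongly correlated parameters.

Fifth, inspect the result. You want no substantial peaks or holes around the group, believable displacement parameters and a stable occupancy. Leaving a single orientation would force three stretched atoms to account for density that belongs to several positions, which is why the split is worth making.

Finally, write down the restraints and the refined ratio, and report the structure with the formula of the salt that went into the vial. Now we can get on with describing those chains.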